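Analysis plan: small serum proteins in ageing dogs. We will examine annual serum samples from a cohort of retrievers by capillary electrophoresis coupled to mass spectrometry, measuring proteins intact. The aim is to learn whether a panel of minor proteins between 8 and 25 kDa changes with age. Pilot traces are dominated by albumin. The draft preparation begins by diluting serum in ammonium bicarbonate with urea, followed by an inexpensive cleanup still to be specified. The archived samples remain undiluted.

The bicarbonate and urea in the first step must go, because the appropriate cleanup, acetonitrile precipitation, depends on the diluent. With plain water, about 60% acetonitrile precipitates abundant proteins while small ones can stay dissolved. Added salt brings small proteins down at lower percentages and closes that window, whichever instrument follows. Retreating to 50% leaves more albumin. Bicarbonate itself is untested, but we will treat it as suspect. Urea may keep albumin soluble, and acetonitrile already supplies partial unfolding.

**Preparation.** We will combine 50 µL of serum with 50 µL of pure water and mix in 150 µL of acetonitrile. Tubes will be bath-sonicated for 10 minutes at 20 °C and spun at 12,000 × g for 10 minutes. Supernatants will be vacuum-dried and redissolved for injection.

**Choice of percentage.** The salt effect has only qualitative support, and serum contributes salt of its own. We will therefore first screen pooled dog serum at our working dilution, from 45% to 70% in five-point increments. For a fraction f, the solvent volume equals the aqueous volume × f/(1 − f). Pellets and supernatants will be examined by stained gel for abundant proteins and by immunoblot for each target, since a clean gel cannot show target loss. We will adopt the lowest percentage that clears albumin and retains the panel. If none qualifies, we will increase the water before considering less solvent.

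**Validation.** Each intact target will be spiked into serum before precipitation and, separately, into finished supernatant. Recovery will be the ratio of those signals after subtracting the unspiked background. Independent preparations will establish precision. Proteins much above 30 kDa fall outside the scope of this preparation.

**Statistics.** For validated targets, we will model log abundance against age, with a random intercept for each dog and a term for preparation batch.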